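Counting broken axons and lost cells is meant to measure damage to neurons. In young adult worms expressing APOE4, however, egg laying fails while the neurons that control it generally persist. Their axons take abnormal turns, for reasons unknown, and the count passes over them.

Vaccine side effects in trout are graded mostly by how much the abdominal organs stick together. A fish can accumulate fluid, pigment and microscopic fibrin without such adhesions, and still score well. The biology differs, but both methods report safety whenever injury lacks one expected feature.

Consider this exercise.

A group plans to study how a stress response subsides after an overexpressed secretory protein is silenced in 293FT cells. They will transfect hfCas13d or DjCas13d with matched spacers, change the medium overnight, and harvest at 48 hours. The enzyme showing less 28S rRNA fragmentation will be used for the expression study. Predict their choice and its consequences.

To solve it, notice that collateral damage will count only if it has one expected feature. Fragmented rRNA matches the broken axon and the adhesion, while changes in other transcripts match the crooked axon and the fluid.

The analogy warns of a blind spot, but locating it takes knowledge of the enzymes. DjCas13d dysregulates hundreds of genes without fragmenting rRNA. The cleaner hfCas13d occasionally fragments it, possibly through a substrate preference shared with its parent, CasRx. The group will therefore find a tie or favour DjCas13d, whose side effects could be read as part of the stress response.

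Fragmentation should be used neither to order these enzymes nor to exclude one. The group should express untargeted mCherry from the same backbone as each enzyme, and transfect three or four replicates with targeting and non-targeting guides. At 48 hours they should measure knockdown and background-subtracted fluorescence, divide each targeting signal by its own non-targeting control, and at comparable knockdown choose the ratio nearest one.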